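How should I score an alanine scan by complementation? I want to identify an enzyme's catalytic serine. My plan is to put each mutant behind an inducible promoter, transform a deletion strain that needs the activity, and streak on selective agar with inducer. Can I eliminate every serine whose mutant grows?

Add selective plates without inducer, and score from those as long as your wild type grows on them. Include empty vector, plus a supplemented plate for viability.

Induced growth alone is too weak a reason to eliminate a residue. The esterase BioV rescues E. coli ΔbioH even without its catalytic serine when arabinose is present. On glycerol without arabinose, that mutant fails and the wild type still grows. Your enzyme might do likewise, so compare both conditions, and shortlist any mutant that needs induction when the wild type manages without it.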